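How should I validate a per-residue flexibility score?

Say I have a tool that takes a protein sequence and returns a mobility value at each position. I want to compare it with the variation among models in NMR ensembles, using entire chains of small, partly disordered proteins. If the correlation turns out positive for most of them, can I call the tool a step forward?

Not on that evidence. For partly disordered chains of 50–150 residues, a lookup table does that too: run PSIPRED and set helix = 1, strand = 2, coil = 3. Well-known disorder and B-factor predictors, including IUPred and PROFbval, don't beat it significantly. Outside that size range the outcome is not established, so include the table there as well.

Use proteins your tool has never seen. Superpose every sliding 10-residue window separately and average the RMSDs per residue. Compute Spearman correlations with that profile for your tool and the table, protein by protein. What counts is the paired difference, so give its median, confidence interval and Wilcoxon signed-rank result.

Control for predicted disorder and terminal distance in addition, since the table hasn't been shown to substitute for that. For perspective, a median of roughly 0.7 is about the best to hope for.

Say that your tool ranks ensemble spread better only if it clearly beats the table. Failing that, drop the claim, and get more proteins if the estimate is imprecise.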